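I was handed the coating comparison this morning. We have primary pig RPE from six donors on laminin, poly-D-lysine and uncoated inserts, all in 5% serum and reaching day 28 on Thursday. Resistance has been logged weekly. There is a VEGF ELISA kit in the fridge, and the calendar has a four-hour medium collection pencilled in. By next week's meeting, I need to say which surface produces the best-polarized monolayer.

What would that collection tell me? If laminin came out flat, I could not conclude much, since coated cultures can show flat or reversed four-hour VEGF ratios while their membranes are correctly polarized. I might pick uncoated inserts for the wrong reason. I need to rank on where a basolateral protein sits, so I will use BEST1.

On Thursday I will fix in 4% paraformaldehyde for 30 minutes and save a piece for ZO-1 and actin. The rest goes through 10% and 20% sucrose for 30 minutes each, then 30% overnight at 4 °C. I will stain 10 µm frozen cross-sections for BEST1 and nuclei and image at 63×.

My score is basolateral fluorescence per signal area divided by apical fluorescence per signal area, and I am looking for values above one. I will compare means across the six donors. A lead within donor scatter is a tie, which I will settle on resistance, morphology and culture success. Any VEGF collection will run for 24 hours, be corrected for volume and serve only as support.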